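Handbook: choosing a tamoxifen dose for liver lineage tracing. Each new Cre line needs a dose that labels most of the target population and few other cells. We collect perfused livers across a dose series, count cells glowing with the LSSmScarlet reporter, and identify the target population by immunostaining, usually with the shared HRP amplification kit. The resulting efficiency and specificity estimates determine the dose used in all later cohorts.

1. Remove the peroxide pretreatment from the staining protocol. Even at 0.3% for 15 minutes at room temperature, it can leave LSSmScarlet completely dark. Quenched cells look unrecombined, which could make you raise the dose needlessly or overlook off-target labelling.
2. Use a far-red fluorescent secondary for the population marker, so that liver peroxidase activity needs no blocking.
3. If you must amplify, try brief tyramide development without pretreatment, including a control lacking HRP conjugate to expose background. The buffer's trace peroxide is not known to be safe. If background demands a block, record the reporter first and align the images afterwards.
4. Verify the procedure on spare tissue beside a buffer-only section. At constant settings, divide each cell's background-subtracted brightness after staining by its starting value. Make sure dim cells persist, because they drop out first.
5. Only then calculate efficiency as double-positive cells over marker-positive cells, and specificity as double-positive cells over reporter-positive cells. Choose the lowest dose meeting both targets, excluding any native fluorescence counts made after a peroxide block.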